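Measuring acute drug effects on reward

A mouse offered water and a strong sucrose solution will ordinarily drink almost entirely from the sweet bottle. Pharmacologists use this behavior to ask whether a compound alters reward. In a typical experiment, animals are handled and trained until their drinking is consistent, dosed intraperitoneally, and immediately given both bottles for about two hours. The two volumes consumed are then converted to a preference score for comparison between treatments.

The score, 100 × sucrose / (sucrose + water), falls whenever water intake rises and sucrose intake stays the same. An unfamiliar injection can produce just this pattern, even when the syringe holds saline and the animal is tame. The result may imitate anhedonia or conceal a drug's action.

Preparation must therefore include real injections and takes about two weeks. After three or four uninjected reference sessions, give vehicle immediately before testing each day up to the experiment. Consecutive days are recommended because the response tends to recur with alternate-day injections and fade with daily ones, although spacing has not been disentangled from accumulated experience.

Readiness is judged from drip-corrected water intake after injection. Sucrose intake, total intake and rest-day drinking can all look normal in an unhabituated animal. One provisional criterion is three consecutive sessions with water and preference inside the reference ranges. The last vehicle sessions supply the baseline, a vehicle group runs alongside the drug group, and both volumes are examined before the ratio is interpreted.

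Stress is the presumed cause. The evidence is limited to male C57BL/6 mice briefly offered 10% sucrose, so each laboratory should measure its own vehicle response.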